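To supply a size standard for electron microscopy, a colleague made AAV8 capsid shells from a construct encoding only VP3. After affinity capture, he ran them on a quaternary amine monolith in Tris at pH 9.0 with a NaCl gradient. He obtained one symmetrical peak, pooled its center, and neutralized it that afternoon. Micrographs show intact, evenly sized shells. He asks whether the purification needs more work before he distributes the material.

Sending this preparation back for buffer development would mean chasing particles that it cannot contain. A lone AAV8 peak does warrant suspicion when the capsids include VP1. Some of those capsids display the negatively charged VP1-unique region, and in magnesium-free buffer they largely overlap the ordinary particles. For such a vector, one would put 10 mM MgCl₂ in both gradient buffers and exclude the late peak, in the hope of modestly improving transduction per genome.

His construct encodes only VP3, however. The shells have no VP1-unique region to expose, so that hidden population is absent. They are also meant for imaging, where size and integrity determine their usefulness.

Taking the center of the peak was therefore appropriate, as was neutralizing it the same day. He should finish with the usual checks, confirming protein purity by SDS-PAGE and looking for aggregates by light scattering or size exclusion. If those are satisfactory, he can exchange the shells into storage buffer and hand them out.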